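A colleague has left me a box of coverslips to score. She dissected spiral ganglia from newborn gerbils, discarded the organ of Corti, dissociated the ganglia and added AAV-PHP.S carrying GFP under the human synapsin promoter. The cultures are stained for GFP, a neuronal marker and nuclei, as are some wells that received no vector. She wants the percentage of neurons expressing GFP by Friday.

Do I need anything beyond an ordinary count? Injected into a pup's cochlea, this vector can label most inner hair cells too, and I would then want thick sections perpendicular to the modiolus to see their row. Here the organ of Corti was discarded before the vector went on, so there are no hair cells to miss. I will score the coverslips as usual, setting the GFP threshold from the untreated wells, sampling fields systematically and dividing GFP-positive neurons by all marker-positive neurons in each culture.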